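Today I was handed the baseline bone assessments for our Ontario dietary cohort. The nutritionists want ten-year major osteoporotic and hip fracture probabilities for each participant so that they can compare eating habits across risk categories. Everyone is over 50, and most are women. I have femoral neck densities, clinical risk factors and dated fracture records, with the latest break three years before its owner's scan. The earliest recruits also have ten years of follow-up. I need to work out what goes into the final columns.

My first thought is to export Canadian FRAX results and stop. But its prior fracture box treats one broken wrist, a painful vertebral fracture and three separate breaks alike. The last two histories carry more risk than it predicts, even years later and with density included, so I would put some people in too low a category.

The fracture records therefore deserve most of my time. I'll count distinct, clinically diagnosed low-trauma fractures, leaving out skull, neck, hands, ankles and feet, and flag clinical vertebral ones. Any two count as multiple, even a wrist and a humerus.

Next I'll run FRAX with femoral neck density, answering yes to prior fracture for anyone with a qualifying break. Then I'll take the first rule that fits:

1. With two or more fractures, I multiply major fracture probability by 1.3 and hip probability by 1.7. A vertebral fracture among them earns no second 1.3.
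2. With one clinical vertebral fracture, I multiply major fracture probability by 1.3 and keep the hip value.
3. With any other single fracture, even a hip, or none, I change nothing.

Only then do I categorise at 20% and 3%. Someone with two breaks who scores 18% and 2.2% moves to 23.4% and 3.7%, crossing both lines.

The factors are validated only internally, mostly in women. The 1.7 is imprecise, and the excess after exactly two fractures may be smaller, so I'll keep the raw columns for sensitivity analysis. I won't extend the factors to symptomless vertebral findings on imaging, and any future recruit with a fracture within two years will need a separate recency adjustment.

Our early recruits allow a check. Within each history group, I'll divide observed ten-year cumulative incidence, with death as a competing risk, by mean predicted probability. If numbers permit local factors, I'll derive these ratios in a random two-thirds, keep those whose confidence intervals exclude one, and confirm adjusted ratios near one in the remainder.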